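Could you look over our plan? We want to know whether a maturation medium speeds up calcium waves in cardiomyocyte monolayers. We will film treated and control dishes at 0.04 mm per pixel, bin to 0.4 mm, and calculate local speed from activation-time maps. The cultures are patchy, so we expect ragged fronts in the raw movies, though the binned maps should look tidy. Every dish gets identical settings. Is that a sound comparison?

It needs one addition. In calcium imaging of slow waves in anesthetized mouse cortex, limited data show that coarser pixels can reverse which condition is faster despite identical settings. They can also make waves more planar, so tidy maps won't reassure me. For your monolayers this is a risk, and a cheap one to check.

Keep the raw movies and bin them in steps from 0.04 to 0.4 mm. At every step, identify waves again with clustering settings scaled to match, and calculate v = 1/|∇T| from activation times T. Graph speed, planarity (alignment of optical-flow vectors), wave count and interwave interval against spacing for both media. Repeat using the local minima before each upstroke as arrivals.

Should the gap shift, analyze synthetic plane waves of known speed with your frame rate and each medium's noise. Matching drift suggests timing noise, so first try a spacing that recovers that speed. Otherwise, real fine structure is likelier. Don't favor the smallest pixels by default.

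Claim faster waves only for the spacings where that holds, and call a changing order scale-dependent.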